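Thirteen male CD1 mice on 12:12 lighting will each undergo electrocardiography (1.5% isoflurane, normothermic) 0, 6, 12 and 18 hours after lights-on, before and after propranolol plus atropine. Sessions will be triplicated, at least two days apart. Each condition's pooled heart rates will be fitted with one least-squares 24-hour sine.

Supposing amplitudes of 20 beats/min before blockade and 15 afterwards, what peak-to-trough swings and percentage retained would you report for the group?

I take amplitude in its usual sense, the distance from the fitted midline to the peak, so the full swing is twice that value.

My first concern is pooling. Mice might differ in average heart rate by roughly 30 to 50 beats/min, more than the rhythm's amplitude. However, every mouse contributes equally at every time, giving 156 readings per condition, so those offsets move the midline without creating or hiding a rhythm. With this balanced design, the pooled curve is exactly the average of the individual fitted curves.

Differences in peak time could shrink that average. Under shared lighting, I would expect a scatter of roughly one to two hours, costing about 3 to 13% of the amplitude and largely cancelling in the ratio. To explain a 25% fall, blockade would need to add about three hours of independent scatter, which seems unlikely for drugs given acutely at each recording. The pooled curve also describes the group, which is what is wanted.

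I also compare drug clearance with session spacing. Propranolol and atropine have half-lives of a few hours at most, so 48 hours allows roughly ten or more half-lives, and isoflurane clears faster still. Carryover should be negligible.

I would report fitted peak-to-trough swings of 40 beats/min before blockade and 30 beats/min afterwards, with 75% of the group's day-night rhythm retained under isoflurane anaesthesia.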